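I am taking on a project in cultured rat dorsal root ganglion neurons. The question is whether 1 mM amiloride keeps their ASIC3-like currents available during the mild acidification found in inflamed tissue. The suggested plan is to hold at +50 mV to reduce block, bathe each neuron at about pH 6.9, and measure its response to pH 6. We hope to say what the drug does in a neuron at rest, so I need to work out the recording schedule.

These data arise because mild acid desensitizes some channels before the test pulse arrives, so the test peak counts those still available. A drug that moves steady-state desensitization toward more acidic pH leaves a larger peak.

It is tempting to treat that protection as independent of voltage. But for rat ASIC3 in CHO-K1 cells, amiloride's shift is around half a pH unit at −70 mV and almost gone at +50 mV with internal sodium. I can't tell in advance whether neurons, with their mixed subunits, do the same. A blank result at +50 mV would therefore say little about rest.

1. Above all, I will measure protection at both −70 and +50 mV.

2. I will use one sodium pipette solution throughout, at room temperature. Calcium stays at 2 mM, since more calcium shrinks the shift.

3. At each voltage, I will condition for 20 seconds near pH 6.9 with and without amiloride, test in drug-free pH 6, and divide by a step from pH 8.

4. I will look for similar drug-free desensitization at both voltages and protection at −70 mV before interpreting any difference.

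5. I will try longer conditioning, because slower onset in amiloride could exaggerate protection at 20 seconds.

6. If protection persists at +50 mV, I will compare internal sodium with potassium before making any argument about the pore.

Why would voltage remove a gating effect in the first place? The best guess is that the shift depends on the pore, since positive voltage and the pore mutation G445C each weaken block and nearly erase it. That falls short of showing that amiloride binds there to cause it, and a contribution from the sodium substitution hasn't been excluded.

I will schedule both voltages and answer the question about resting neurons from the −70 mV recordings.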